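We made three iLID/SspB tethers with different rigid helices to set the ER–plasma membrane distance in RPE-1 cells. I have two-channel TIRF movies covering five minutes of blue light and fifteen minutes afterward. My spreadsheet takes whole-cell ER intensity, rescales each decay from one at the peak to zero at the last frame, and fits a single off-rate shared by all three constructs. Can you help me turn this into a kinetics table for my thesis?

These traces arise as tethers draw ER toward the coverslip and gather into contacts, which later disassemble. TIRF brightness therefore reflects gap width as well as contact area, and its decay takes minutes, far longer than the photoswitch needs to relax.

Your helices also change the kinetics. Expect the longest to form contacts fastest, build the largest islands, release most slowly and remain furthest above baseline. Effective concentration would wrongly make the shortest the most persistent. A shared rate hides the slower release, and zeroing the last frame erases the residual, so drop both.

1. List each estimated gap, adding the dimerizer's span to about 0.15 nm per helical residue on both membranes.
2. Compare cells at matched expression and illumination. Extra expression enlarges contacts much as a longer spacer does. Brighter light adds contacts and accelerates both phases.
3. Switch to the plasma membrane partner's channel, where ER structures will not masquerade as puncta. Use top-hat filtering followed by Otsu thresholding, remove pre-existing intracellular spots, and extract area fraction, mean size and density.
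4. Fit each cell's area fraction separately. Use A(t) = A₀ + ΔA(1 − exp(−k_on·t)) during illumination, with A₀ as the prestimulus level. Afterward use A(t) = P + (A_peak − P)exp(−k_off·t), with the plateau P unconstrained.
5. Check that recovery imaging used only non-activating wavelengths. Fifteen minutes may not distinguish a slow decay from a raised plateau, so collect longer movies. Confirm return to baseline before any repeat pulse.

Give each construct its own row, containing size, density, both half-times (ln2/k) and the residual fraction, (P − A₀)/(A_peak − A₀). State the recording length, since a residual does not establish permanence. The expected ranking rests on a narrow range of rigid spacers, and your own fits must supply its magnitude.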